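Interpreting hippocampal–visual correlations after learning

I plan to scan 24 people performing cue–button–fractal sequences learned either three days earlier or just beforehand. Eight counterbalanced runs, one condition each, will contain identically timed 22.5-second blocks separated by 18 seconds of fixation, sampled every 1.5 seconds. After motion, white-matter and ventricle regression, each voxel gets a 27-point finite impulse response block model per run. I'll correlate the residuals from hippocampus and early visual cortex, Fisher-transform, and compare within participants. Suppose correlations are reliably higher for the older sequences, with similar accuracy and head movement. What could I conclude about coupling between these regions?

My first question is what remains in these residuals. Twenty-seven points at 1.5 seconds span 40.5 seconds, exactly one block plus fixation. Because the blocks are identically timed and the model is fitted per voxel and run, it removes the average evoked response whatever its shape. A larger or slower response to older sequences therefore shouldn't produce the correlation difference.

Block-to-block departures from that average do survive, so I wonder about shared fluctuations in attention or arousal. To explain the result, they would have to differ consistently with sequence age. Counterbalancing, nuisance regression, and similar accuracy and movement make a gross state difference unlikely, although a subtler common input remains possible.

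I also remember that correlation rises when unshared variance falls. Scanner noise should be matched, since both conditions use the same people, regions and timing. A change in local neural variability is possible, and comparing residual variances and covariance would show whether it contributes. Nothing here suggests that it dominates.

I would conclude that background functional connectivity between hippocampus and early visual cortex is stronger while people perform three-day-old sequences than newly learned ones, beyond what their average stimulus-locked responses explain. That fits with consolidation strengthening their interaction. It doesn't establish the direction of influence, a direct pathway, or that consolidation itself is responsible rather than some other consequence of the delay.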